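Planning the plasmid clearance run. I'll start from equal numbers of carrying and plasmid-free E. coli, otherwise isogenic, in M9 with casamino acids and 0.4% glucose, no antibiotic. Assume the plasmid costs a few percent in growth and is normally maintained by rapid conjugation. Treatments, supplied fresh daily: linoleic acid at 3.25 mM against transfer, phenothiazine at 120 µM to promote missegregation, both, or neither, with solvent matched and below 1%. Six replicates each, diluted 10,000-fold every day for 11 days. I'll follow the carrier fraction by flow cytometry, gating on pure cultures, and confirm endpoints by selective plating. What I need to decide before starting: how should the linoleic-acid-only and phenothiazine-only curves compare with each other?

Your dilutions give about 13 generations daily, or 146 overall. Without transfer, a 3% cost would take carriers from 50% to roughly 5%. Rapid conjugation opposes that decline and also reinfects segregants, so modestly increasing missegregation should achieve little while transfer continues.

Either compound could alter growth, but slowing both strains equally leaves the number of doublings unchanged, provided cultures reach their usual density daily. A carrier-specific penalty of a few percent could matter, but isogenic strains give little reason to expect one large enough to reverse the ranking.

The cytometer deserves a check because it counts particles. At 3.25 mM, linoleic acid can form droplets and calcium or magnesium soaps in M9. If carriers are identified by fluorescence, dark particles could mimic plasmid-free cells even with no clearance. Complete dispersion into micron droplets would give roughly a billion per millilitre, enough to matter, although probably only a fraction would enter your bacterial gate. Run cell-free treated medium and freshly spiked known mixtures, adding a cell counterstain if needed. This artefact should give an immediate, fairly steady offset that plating contradicts, whereas real loss accumulates.

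I expect the phenothiazine-only curve to rise and stay high, near the untreated control, with the linoleic-acid-only curve below it. Linoleic acid will produce a gradual decline only if residual transfer falls below what is needed to offset cost and segregation. With very rapid conjugation, both single treatments could stay high, and the combination is your best prospect for clearance.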